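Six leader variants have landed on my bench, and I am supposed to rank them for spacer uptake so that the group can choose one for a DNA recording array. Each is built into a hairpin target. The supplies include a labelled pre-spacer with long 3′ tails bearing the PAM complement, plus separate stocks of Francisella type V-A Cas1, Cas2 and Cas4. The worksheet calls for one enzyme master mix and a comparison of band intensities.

The master mix puts separately purified Cas1 beside Cas4 before any tails are trimmed. Cas1 can stop Cas4 cutting, so every leader could look dead.

I'll instead pretreat one batch of pre-spacer with about 5 µM Cas4 alone, in magnesium and DTT, for 30 minutes at 18 °C. Once I've confirmed that shortened DNA persists, I'll divide it among the targets and add Cas1 and Cas2 at 30 °C. Because this order effect is only qualitatively established, I'll compare both orders on the wild-type leader before ranking anything.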